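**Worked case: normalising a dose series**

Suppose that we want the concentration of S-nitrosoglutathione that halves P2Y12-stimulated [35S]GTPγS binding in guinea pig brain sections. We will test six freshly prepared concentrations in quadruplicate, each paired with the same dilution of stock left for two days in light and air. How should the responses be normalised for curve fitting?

The proposed denominator is itself a dose series. If it also lowers the response, division cancels some of the inhibition. Similarly, a nature video used as a control in psychology induces some detachment itself, shrinking the apparent effect of deliberately inducing that feeling.

Here the old dilutions could flatten the curve and understate potency. A related donor, S-nitrosocysteine, enhances muscarinic responses in rat brain sections when fresh, yet nearly abolishes receptor-stimulated binding after such ageing, probably through decomposition products. Whether S-nitrosoglutathione does likewise needs testing.

Divide each agonist-minus-basal response by that of untreated sections. Plot aged stock as its own curve beside pH-matched vehicle; an inert stock should track the vehicle. Confirm specificity with a second fresh S-nitrosothiol and reversal by 1 mM dithiothreitol during labelling.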